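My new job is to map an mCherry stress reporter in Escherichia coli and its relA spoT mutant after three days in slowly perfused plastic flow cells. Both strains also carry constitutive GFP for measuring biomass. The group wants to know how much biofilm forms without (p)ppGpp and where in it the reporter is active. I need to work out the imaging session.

I must image the same marked fields of both strains before and after one identical flush. At the growth flow, I will take a short movie and a two-color stack. Then I will run the pump much faster, short of damaging the parent's structures, note the ml/h and duration, and repeat the stacks.

My reason is that in some E. coli strains, losing (p)ppGpp leaves only residual aggregates in flushed three-day channels, frequently with filaments or dead cells. If I mapped every fluorescent object, I might present loose cells as a stressed layer of biofilm. If I washed first, I might lose the very fragile biofilm I was asked about.

The movies will show which cells drift, and I will label those unattached. Stationary clumps that vanish will be labeled easily dislodged, since I cannot tell settling from weak attachment. Reporter brightness will not decide that either.

I will calculate the mutant-to-parent biomass ratio from GFP at both stages. If it stays about level, unflushed maps will do. If it drops, the group gets both ratios and both maps.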